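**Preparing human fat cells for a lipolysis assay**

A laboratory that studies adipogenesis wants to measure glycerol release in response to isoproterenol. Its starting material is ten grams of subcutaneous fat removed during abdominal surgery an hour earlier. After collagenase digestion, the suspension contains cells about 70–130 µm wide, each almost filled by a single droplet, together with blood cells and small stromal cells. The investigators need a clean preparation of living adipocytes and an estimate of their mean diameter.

An adipocyte rises in buffer once lipid makes up more than about 40% of its volume. This follows from its approximate density, 0.91f + 1.06(1 − f) g/mL, where f is the sum of the cubed droplet diameters divided by the cubed cell diameter.

Adipocytes produced by differentiation in culture do not reliably rise. OP9 cells induced for six days are expected in the pellet, whereas human marrow stromal cultures can yield a floating layer. Since the reason for the difference is unknown, both fractions of a culture must be examined before either is thrown away.

The present cells are mature adipocytes released directly from tissue. Their single droplets put them far beyond the threshold, so standard flotation is the right procedure.

1. Pass the digest through a coarse nylon mesh, about 250 µm, to remove undigested pieces. Use plastic tubes and wide-bore tips, because large fat cells break easily.
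2. Let the tube stand for five to ten minutes, or spin it briefly at about 100 × g. The adipocytes gather in a creamy band at the top.
3. Remove any clear oil above the band. This is lipid from ruptured cells, and a large amount calls for gentler handling.
4. Slide a fine pipette beneath the band and withdraw the liquid and sediment. Keep these only if the stromal and vascular cells are wanted for other work.
5. Add warm buffer containing albumin, mix by slow inversion, and let the cells rise again. Wash three times in this way to remove collagenase and remaining small cells.
6. Mix gently and sample at once, since the cells quickly return to the surface. Photograph them against a calibrated scale and average their diameters, using a nuclear stain to distinguish cells from oil drops.
7. Dispense equal portions into the assay tubes, swirling between portions, and measure glycerol release with and without isoproterenol.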